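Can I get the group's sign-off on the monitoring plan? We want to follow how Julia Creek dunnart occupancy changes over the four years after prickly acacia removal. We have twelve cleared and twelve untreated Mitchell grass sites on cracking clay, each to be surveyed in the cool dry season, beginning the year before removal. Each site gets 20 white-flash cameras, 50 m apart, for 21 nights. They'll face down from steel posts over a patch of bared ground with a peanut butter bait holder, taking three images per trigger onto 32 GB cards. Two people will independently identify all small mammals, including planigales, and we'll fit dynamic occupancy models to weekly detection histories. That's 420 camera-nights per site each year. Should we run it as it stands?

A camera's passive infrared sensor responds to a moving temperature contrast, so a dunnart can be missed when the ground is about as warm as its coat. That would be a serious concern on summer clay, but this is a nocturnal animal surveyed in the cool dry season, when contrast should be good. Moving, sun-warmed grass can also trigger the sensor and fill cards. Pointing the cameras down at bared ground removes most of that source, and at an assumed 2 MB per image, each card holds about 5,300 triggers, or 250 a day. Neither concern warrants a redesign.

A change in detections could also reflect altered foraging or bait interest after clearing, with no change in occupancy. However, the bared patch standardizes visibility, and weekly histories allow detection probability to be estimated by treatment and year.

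The effort itself can be tested by working backward to the rate it requires. For a 90% chance of at least one record at an occupied site, independent detections must average about 2.3 per survey. Across 420 camera-nights, that is one per 180, and useful weekly histories need more. The plan assumes that this species reaches that rate without offering any measurement.

Arithmetic goes no further, and the rest comes from limited experimental evidence. Cameras arranged this way can fall about tenfold short of that requirement for Julia Creek dunnarts while recording other small mammals well. Box traps on the same ground can come close to it per trap-night. Nobody has established why, and findings differ between groups, so the gap may be different here and should be measured.

The plan should therefore not run as it stands. Before the baseline year, alternate the proposed camera array with 100 Elliott traps, 50 m apart for seven nights, on a couple of grids known to hold the species. Judge each method by independent records of the target alone. Unless cameras reach roughly the required rate, build the monitoring around box traps, with effort set from their measured rate.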